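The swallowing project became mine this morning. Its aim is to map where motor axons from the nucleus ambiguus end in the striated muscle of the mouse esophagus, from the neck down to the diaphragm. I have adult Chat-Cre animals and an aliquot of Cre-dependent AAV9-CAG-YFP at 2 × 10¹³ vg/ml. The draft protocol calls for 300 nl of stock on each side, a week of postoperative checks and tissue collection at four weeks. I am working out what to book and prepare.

Signing off after a week of checks would mistake recovery from surgery for tolerance of the vector. Mice given AAV in the ventrolateral medulla can deteriorate suddenly two to three weeks afterward. Nobody has established why, although circuits there control swallowing, breathing and blood pressure. The warning comes from cardiac tracing, but my pipette enters the same region.

Using dose = titer (vg/ml) × volume (nl) × 10⁻⁶, the draft delivers 6 × 10⁹ genomes per side. That is twenty times what can label axons in the heart, so I am rewriting it.

First, and above all, I will dilute one part virus with nine parts chilled sterile PBS, reaching 2 × 10¹² vg/ml.

Second, I will begin on one side, with 50 nl at three rostrocaudal levels separated by about 300 µm, making sure to include the rostral part where esophageal motor neurons lie. I will allow five minutes before lifting the pipette from each. The total becomes 3 × 10⁸ genomes.

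Third, only a few mice will go ahead initially. Daily weighing and observation of breathing and activity will continue until perfusion at four weeks, under humane endpoints fixed beforehand. If they worsen late, I will cut the dose again.

Fourth, I will immunostain esophageal sections for YFP, use PGP9.5 to show the nerves, and apply 0.1% Sudan Black against background fluorescence.

Finally, I will check that the reporter sits in ChAT-positive ambiguus neurons and is missing from Cre-negative controls and from the dorsal motor nucleus of the vagus, another source of esophageal fibers.

Support for this recipe is thin and concerns cardiac ganglia, so my pilot must establish both health and visible motor endings. I will save the atria too. Labeled ganglia beside a blank esophagus would send me back to my coordinates and staining before I touched the titer.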